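A blot of purified plant peroxisomes may show barely a trace of an HA-tagged protein that was sent there. Yet the RNA it carries arrives in quantity, so import works. Possibly the tag hastens breakdown or export after entry. Botanists therefore judge delivery by the cargo, which accumulates.

In any compartment, brisk removal can make a well-supplied component look absent.

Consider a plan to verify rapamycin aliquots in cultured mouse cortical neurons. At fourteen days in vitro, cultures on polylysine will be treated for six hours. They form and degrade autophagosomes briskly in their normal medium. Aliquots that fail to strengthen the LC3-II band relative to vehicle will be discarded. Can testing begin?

This plan also judges arrivals by what remains. LC3-II resembles the tagged protein, and lysosomes provide its exit. If rapamycin speeds that exit more than formation, good aliquots will be thrown away. The blot offers no accumulating cargo, so accumulation has to be imposed by stopping degradation.

Testing should wait for a pilot. An active mTOR inhibitor can deplete LC3-II and puncta within hours through accelerated clearance when basal flux is high. This occurs in renal carcinoma cells and needs checking in neurons. Treat with trusted rapamycin or vehicle, with and without a tolerated lysosomal blocker, and confirm that rapamycin alone suppresses phospho-S6. Write the acceptance rule after three independent runs have shown the direction. If that is downward, require that lysosomal blockade prevent the fall.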